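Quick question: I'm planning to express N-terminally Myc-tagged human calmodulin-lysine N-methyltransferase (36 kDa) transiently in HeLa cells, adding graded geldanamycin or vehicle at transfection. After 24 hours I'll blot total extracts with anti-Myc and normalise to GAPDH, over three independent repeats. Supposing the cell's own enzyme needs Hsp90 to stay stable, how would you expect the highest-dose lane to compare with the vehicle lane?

My first expectation is a weaker Myc band at the highest dose. Geldanamycin occupies the ATP pocket of Hsp90 and stalls its chaperone cycle, so proteins that depend on it tend to be ubiquitinated and degraded by the proteasome. With the drug present from transfection, all of your tagged enzyme is made under inhibition, and 24 hours is ample for a difference to develop.

Could the tagged, overexpressed version behave differently from the cell's own? It would have to fold and stay stable without Hsp90, but Myc adds only about ten residues and leaves the enzyme's folding problem essentially unchanged. Making more of a client doesn't generally free it from needing its chaperone, either.

The other thing I'd wonder about is that a high dose stresses HeLa cells and could reduce expression from the plasmid. GAPDH corrects for the amount of extract loaded, but wouldn't correct for that. Still, this would push the band in the same direction, so it bears on how much of the drop you attribute to degradation more than on which lane is stronger. GAPDH itself is abundant and long-lived, and should stay fairly steady at equal loading.

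So the first expectation holds. The highest-dose lane should show a clearly fainter band at about 37 kDa and a lower Myc-to-GAPDH ratio than vehicle, with the signal declining across the effective doses.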